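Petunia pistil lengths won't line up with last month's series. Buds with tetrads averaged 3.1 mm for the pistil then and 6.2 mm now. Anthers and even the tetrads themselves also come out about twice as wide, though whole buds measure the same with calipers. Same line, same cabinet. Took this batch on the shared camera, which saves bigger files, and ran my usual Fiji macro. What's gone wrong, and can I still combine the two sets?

Your macro is almost certainly applying the old pixel calibration to the new camera's images. Everything measured on screen doubled while the caliper readings didn't, so you can combine the sets after rescaling.

1. Photograph a stage micrometer or ruler on the shared camera at the zoom and resolution you used.
2. Calculate the true scale, rather than simply halving, since file dimensions alone miss differences in optics.
3. Update the macro's Set Scale line, clear any global calibration, adjust any pixel-based size filters and rerun the originals.
4. Check that tetrad diameters now agree between batches.

If you didn't record the zoom, calibrate from a photographed bud that you also measured with calipers, or reimage a few matching buds. From now on, start each session with a scale photograph.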